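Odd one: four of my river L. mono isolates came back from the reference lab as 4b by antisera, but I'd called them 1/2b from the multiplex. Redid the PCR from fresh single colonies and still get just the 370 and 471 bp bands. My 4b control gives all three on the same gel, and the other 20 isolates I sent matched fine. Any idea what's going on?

My best bet is that these are real 4b strains lacking ORF2110 (LMOf2365_1900), the 597 bp target. Losing that band turns a 4b pattern into a 1/2b one. The prime suspect is ST782, a 4b clone in the clinically important clonal complex 2 that lacks this gene and occurs in surface water. The PCR markers only correlate with serotype, and your repeat, control and 20 matches argue against a general assay problem.

If you can afford it, go straight to genome sequencing for all four. The Institut Pasteur BIGSdb-Lm database will give you the ST and clonal complex, and core-genome MLST will show whether they cluster with known 4b strains. Lineage alone won't settle it, as ST782 and 1/2b are both lineage I. Inspect ORF2110 and its flanking genes to tell true loss from an assembly gap. Look at the teichoic acid genes too, since they determine the O antigen: gltA, gltB and gtcA support 4b, whereas the rhamnosylation genes support 1/2b. Don't rely on the in silico serogroup, because it uses the same markers as your PCR.

On a smaller budget, seven-locus MLST will identify ST782. If it's something else, run ORF2110 alone on purified DNA from the four, with 4b and 1/2b controls, at your usual annealing temperature and down to about 5 °C below it. That helps separate the remaining possibilities:

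- A 597 bp product, especially at lower temperatures, suggests a primer-site mismatch that makes the target lose out in the multiplex. Sanger sequence it to confirm its identity, and use that singleplex as a follow-up test.
- No product suggests a deleted or badly diverged target, provided the 4b control works. It would also fit a true 1/2b, so this result cannot overturn the serology.
- The reference result could be wrong through a mix-up, a mixed culture or misread agglutination. This is less likely, but check whether the four were consecutive in the shipment. Ask for the individual O-factor reactions and a blind retest on the same purified cultures you used for PCR.

Meanwhile, record them as "serotype 4b by antisera, PCR serogroup IIb". Check whether they share a site or date, as they may be one clone. Treat any IIb isolates you didn't send as unconfirmed and recheck them by sequencing or full O and H antisera, starting with those sites. The H antigens matter because some 1/2a strains from water also give these two bands, having lost lmo0737 and gained the 471 bp target.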